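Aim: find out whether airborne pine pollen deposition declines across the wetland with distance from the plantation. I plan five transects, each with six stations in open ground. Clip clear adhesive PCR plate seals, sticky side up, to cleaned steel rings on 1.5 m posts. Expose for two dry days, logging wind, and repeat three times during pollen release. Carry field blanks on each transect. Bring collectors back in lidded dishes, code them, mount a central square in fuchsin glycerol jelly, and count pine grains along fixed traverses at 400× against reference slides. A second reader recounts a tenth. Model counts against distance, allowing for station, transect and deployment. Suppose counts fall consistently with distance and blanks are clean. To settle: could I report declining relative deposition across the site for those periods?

What we need from these collectors is a comparable catch at each station, since the claim concerns relative deposition. PCR seals are an unconventional surface, and their adhesive may retain fewer grains than a greased slide. But we use the same sticky film everywhere, so a constant shortfall lowers all counts without creating a slope. Dry exposures remove rain wash-off, and two days gives limited time for weathering or dust loading.

Could capture nevertheless vary with distance? Wind affects deposition on a horizontal plate, and a plantation provides some shelter. However, all stations stand in open ground at one height, which limits differences from canopy filtering and local vegetation. We also have five transects and three deployments with wind records, so we can see whether the pattern holds as conditions change. Some influence on the steepness is possible, but a consistent decline produced entirely by collector behavior seems unlikely. Crowding near the trees would tend to flatten a real gradient.

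At the microscope, the adhesive might take up fuchsin or turn slightly hazy under warm jelly. That could matter for small, featureless grains, but pine pollen is large, has two distinctive air sacs, and is being checked against reference slides. Mounting the film itself avoids transfer losses, and taking the central square keeps us away from the clips and rim. Clean blanks argue against pollen picked up during handling.

Finally, we should consider the source. Other pines could contribute grains, and we cannot tell those from plantation pollen. That would limit a claim about origin, but your statement only describes how pine deposition varies across this site during the sampled periods.

I would go ahead as planned and, given those results, report declining relative deposition with distance for those periods. I am fairly confident in that reading, because the risk that collection or counting manufactured the whole trend looks small.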